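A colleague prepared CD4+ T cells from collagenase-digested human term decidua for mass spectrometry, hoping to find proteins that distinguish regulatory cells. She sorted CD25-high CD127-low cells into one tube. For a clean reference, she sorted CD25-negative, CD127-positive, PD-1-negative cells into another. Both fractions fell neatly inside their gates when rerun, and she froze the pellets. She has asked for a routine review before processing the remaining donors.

The gates should be revisited before more tissue is used. Rerunning a fraction shows that the sorter followed its instructions, but says nothing about cells left behind.

Some decidual Tregs carry CD127, so her first tube probably holds only part of that population. Her reference favours resting cells in a tissue where most CD4+ cells are effectors. PD-1 rises on both lineages, and PD-1-high FOXP3-negative cells are probably conventional effectors, judging by their gene expression. Excluding them can make shared activation proteins appear specific to Tregs.

She should add CD26, which is low on Tregs, and display it against CD25 within live CD4+ T cells. The Treg fraction should be CD25-high CD26-low, with no CD127 requirement. The reference should take CD25-low/intermediate cells, which will be largely CD26-positive, with a gap between the gates. CD127, PD-1 and TIGIT can be recorded without being used for exclusion. Any matched blood should still be sorted into CD25-high CD127-low and CD25-low CD127-positive fractions.

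To position the gates, she should apply the surface panel to spare cells from the same digest, fix them, and stain for FOXP3 and Helios. After overlaying double-positive events on CD25/CD26 and CD25/CD127 plots, she can score each gate:

- Purity is the number of gated double-positive cells divided by all gated cells.
- Recovery is the same number divided by all double-positive CD4+ cells.

Both scores, across several donors, should decide the boundaries. Both sorted fractions then need the same stain. Roughly a fifth of the Treg fraction may not be double-positive, so candidate proteins could come from contaminants, and the sort does not establish suppressive function.

Support for this change is limited and varies between laboratories. She should confirm the gain on her own digests and avoid pooling pellets from different gating schemes.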